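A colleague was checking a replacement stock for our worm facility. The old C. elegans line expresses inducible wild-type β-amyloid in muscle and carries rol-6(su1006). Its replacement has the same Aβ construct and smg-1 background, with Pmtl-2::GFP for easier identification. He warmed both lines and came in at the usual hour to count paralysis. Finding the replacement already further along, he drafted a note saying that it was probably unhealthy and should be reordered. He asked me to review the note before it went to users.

Most people would do as he did and judge the new stock against the trusted one. They might even expect the old line to fail first, since it already moves badly. In this assay, however, Rollers paralyze later than intestinal GFP strains with the same construct. Earlier paralysis is expected of the replacement and does not by itself indicate poor health.

I recommended the following checks.

1. Above all, obtain an established wild-type Aβ reference with Pmtl-2::GFP and the same temperature-sensitive smg-1 background. A fluorescent line without Aβ provides no benchmark for induced paralysis.
2. Work out a separate schedule for each marker. Take synchronized third-stage larvae from 16°C to 25°C and examine them every second hour, starting between hours 12 and 18. Begin the GFP lines at hour 12, as the customary visit may come after onset.
3. Follow three populations of each line, amounting to over 100 animals per line, on at least three occasions.
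4. Plot the proportion still unparalyzed and find T50, where it falls to one half. Judge the replacement by its T50 minus that of the GFP reference on the same occasion.
5. Record T50(old Roller) minus T50(replacement) as well. It should be positive, but it describes only this pair and must not become a conversion factor.
6. Compare Aβ on an immunoblot at roughly 24 hours, summing monomer and oligomers down the full lane and adjusting for loading.

The marker effect rests on limited evidence, and its mechanism is unsettled. Integration site and copy number may play a part, which is why we should measure the gap in our own stocks. Later paralysis also need not mean that the old line suffers less muscle damage.

The revised note should tell users to choose a control with the same marker as their test strain. We must therefore keep the old stock, because their Roller strains could look falsely protected beside the replacement.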